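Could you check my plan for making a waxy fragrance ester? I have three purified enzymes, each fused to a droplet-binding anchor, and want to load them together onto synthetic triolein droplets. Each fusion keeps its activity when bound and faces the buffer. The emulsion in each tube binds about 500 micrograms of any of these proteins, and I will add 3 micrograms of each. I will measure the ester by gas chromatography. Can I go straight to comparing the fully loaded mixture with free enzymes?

Yes, go ahead. Anchoring several enzymes can cost yield when they compete for scarce droplet surface, as appears to happen in some yeast strains, though results are mixed. That would call for screening single anchors first. Your 9 micrograms, however, use under 2% of the binding capacity, and you already know that each bound fusion works.

Load all three together. Run replicate tubes against equal molar amounts of unanchored enzymes, keeping oil, substrate and incubation time the same. Float the droplets from one tube to confirm binding, then extract the whole reactions and compare ester yields.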